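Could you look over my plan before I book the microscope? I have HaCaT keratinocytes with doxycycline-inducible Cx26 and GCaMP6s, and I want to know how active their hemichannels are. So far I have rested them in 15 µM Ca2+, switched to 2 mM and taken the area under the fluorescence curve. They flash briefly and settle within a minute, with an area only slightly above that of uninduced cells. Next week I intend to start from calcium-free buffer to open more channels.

Your flash has no slow wave behind it. Cx26 keratinocytes can give a spike within 20 seconds and then a broad wave peaking at 2–3 minutes, which supplies most of the area. Starting too low can abolish that wave even though low Ca2+ opens hemichannels, so raise your starting concentration.

1. Induce for about 24 hours, then equilibrate confluent cultures in 60 µM Ca2+ for 15 minutes at room temperature.
2. Image at one frame per second, taking 20 seconds of baseline (F0) and ten minutes in 2 mM Ca2+.
3. Finish with about 0.4 µM ionomycin, whose peak should clearly exceed both phases.
4. Average F − F0 across cells, divide by the peak ionomycin rise, and integrate from add-back until just before ionomycin.

Use each culture once, and include uninduced and 100 µM flufenamic acid controls. The evidence for the threshold is thin, so also try 20, 40 and 100 µM starts. Keep whichever preserves both phases and best separates blocked from unblocked cells before you judge channel activity.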